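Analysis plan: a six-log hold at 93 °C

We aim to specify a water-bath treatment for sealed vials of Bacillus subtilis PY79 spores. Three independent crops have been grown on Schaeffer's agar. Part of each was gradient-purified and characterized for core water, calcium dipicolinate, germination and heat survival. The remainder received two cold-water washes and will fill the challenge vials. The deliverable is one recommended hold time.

Conventionally, the characterized fraction's D-value would be multiplied by six. That risks undertreatment, because lightly washed spores, particularly agar-grown ones, are more resistant to wet heat despite matching core water, calcium dipicolinate and germination.

We will therefore generate 93 °C survival curves from each crop's twice-washed fraction and read each six-log time directly. The longest, plus vial heating lag and an allowance for crop variability, will define the hold. Confirmation will use twice-washed spores in the coldest vial, numerous enough to demonstrate six logs. Purified-fraction times will not be rescaled, since no general factor exists.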